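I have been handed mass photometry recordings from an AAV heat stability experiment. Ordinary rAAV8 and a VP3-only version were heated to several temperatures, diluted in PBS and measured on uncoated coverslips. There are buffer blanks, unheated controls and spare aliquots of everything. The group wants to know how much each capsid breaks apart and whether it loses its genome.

My main job is to find out what the counts below 2 MDa are. Intact capsids repeatedly binding and leaving glass can produce a broad signal there, which a blank without capsids cannot reproduce. Subtracting the unheated control also fails. Above roughly 60°C, capsids containing VP1/VP2 stick and their background shrinks, while VP3-only capsids keep unbinding and look more fragmented. That mechanism is inferred, so I need to check the pattern here.

First, I will plot every histogram with its negative masses, including both untreated controls. In mirrored capsid windows, I will calculate U = unbinding/(binding + unbinding). Values near 0.5 mean reversible contact, and values near zero mean sticking. If counts from 0 to 2 MDa and from −2 to 0 MDa both follow U, I will suspect background. I cannot assume that subtracting one side from the other corrects it.

Heat can release real DNA too, so any genome-sized peak gets a nuclease test. Before reporting fragments, I need sedimentation velocity at 230 and 260 nm on the same material. If nothing sediments more slowly than capsids, the broad counts are background. Without that check, they stay unassigned.

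For genome loss, I will calculate empty/(empty + full) from the capsid peaks. Noise reaches the empty window, so values must exceed the mean plus three standard deviations of an independently verified full-only control. Even then, a rise could mean that full capsids disappeared faster than existing empties. To claim ejection, I need verified empty-free starting material or an internal standard, such as pBR322 plasmid on APTES-coated glass, against which to track each population. I will also measure with and without nuclease, because tethered DNA can keep a capsid at full mass.

Finally, I will measure how much absorbance a low-speed spin removes, since large aggregates can escape the recordings altogether.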